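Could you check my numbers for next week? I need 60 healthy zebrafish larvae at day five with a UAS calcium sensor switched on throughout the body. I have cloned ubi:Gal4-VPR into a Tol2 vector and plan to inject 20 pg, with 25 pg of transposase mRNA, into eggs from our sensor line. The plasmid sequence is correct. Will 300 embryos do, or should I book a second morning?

Change the driver first. Expressed ubiquitously through Tol2, Gal4-VPR can be expected to kill essentially every embryo by day five, even at 15 pg, so a second morning will not help. Use QF-VPR with a QUAS version of your sensor. Most embryos tolerate it at 15 pg, and because VPR is shared, the difference points to Gal4's DNA-binding domain. If you must keep UAS, test heat-shock-driven Gal4-VPR. The dose evidence comes from one laboratory, so pilot 1, 3, 7.5 and 15 pg with transposase, scoring health and sensor expression through day five.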